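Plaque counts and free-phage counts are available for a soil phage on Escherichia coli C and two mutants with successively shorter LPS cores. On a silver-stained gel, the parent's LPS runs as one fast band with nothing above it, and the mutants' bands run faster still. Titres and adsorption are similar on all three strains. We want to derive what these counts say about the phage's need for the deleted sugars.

Start with how a plaque count arises. If a stock contains N particles per millilitre and each has probability p of founding a plaque on a given lawn, the measured titre is T = Np.

Let p depend on the state of the core and on whether O-antigen covers the cell. Dividing two titres from the same stock cancels N, giving the efficiency of plating, E.

For a smooth parent, truncating the core removes O-antigen as well, so:

E = p(short core, uncovered) / p(full core, covered).

Two things have changed. Losing a sugar may close one route while uncovering a protein opens another, leaving E near 1 despite a strict sugar requirement in the parent. That case needs a branch deletion that retains O-antigen, such as ΔwaaB in Typhimurium.

Here the parent's gel has no O-antigen ladder, as expected for the rough strain E. coli C. The ratio therefore becomes:

E = p(short core, uncovered) / p(full core, uncovered).

Coverage is the same on both sides, so the standard comparison is valid and proceeds as follows.

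1. Calculate each titre as plaques divided by the product of plated volume and dilution, with dilution written as a fraction.
2. Divide each mutant's titre by the parent's, and judge departures from 1 against replicate variation.
3. Calculate binding separately, since slow attachment can still yield plaques. If the cell-free control has titre C and the supernatant has titre S, the cells removed C − S. The adsorbed fraction is thus 1 − S/C.
4. Compare those fractions at equal cell density and incubation time.

Both measures match the parent's in this case. The deleted sugars are therefore dispensable for infection of this host and make no detectable contribution to attachment under these conditions. The receptor search can move to surface proteins and the LPS that remains.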